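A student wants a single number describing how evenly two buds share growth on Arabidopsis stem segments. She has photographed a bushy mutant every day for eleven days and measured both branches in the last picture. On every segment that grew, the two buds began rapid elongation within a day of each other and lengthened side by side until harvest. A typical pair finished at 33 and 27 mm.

Divide the longer final length by the total, and read a value near 0.5 as weak competition. The justification follows from how length accumulates.

Neglecting its small starting size, a branch has length L = vt, where v is its average elongation rate and t is the time it spends growing. Labeling the longer branch 1, the relative growth index is

RGI = v₁t₁ / (v₁t₁ + v₂t₂).

Complete suppression makes the second product zero and gives 1. Equal products give 0.5.

The expression contains durations but no dates. If one branch grew and stopped, and only then released the other, the products could match despite strong inhibition. Similar lengths therefore need evidence of simultaneous growth.

Her photographs supply it. Both buds grew over essentially the same interval, so t₁ ≈ t₂ and time cancels:

RGI ≈ v₁ / (v₁ + v₂).

The index now measures how growth was shared while both buds were elongating. Her typical pair gives 33/60 = 0.55, supporting weak competition. She can score all active segments this way and report the percentage active alongside.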